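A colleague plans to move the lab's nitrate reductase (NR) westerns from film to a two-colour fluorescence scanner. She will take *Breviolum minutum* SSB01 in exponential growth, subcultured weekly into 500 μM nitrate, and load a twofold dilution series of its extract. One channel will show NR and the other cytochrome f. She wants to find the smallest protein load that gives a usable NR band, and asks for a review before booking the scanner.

The dilution series is sensible, but the starting material should change. SSB01 maintained this way gives faint, erratic or absent NR bands even while dividing exponentially on nitrate. Every dilution could look empty on a perfectly good scanner, and that alone would show neither that detection had failed nor that the algae were not assimilating nitrate.

She should prepare the extract as follows.

1. Wash the cells into nitrogen-free f/2 and hold them there for four days.
2. Add nitrate to 500 μM as the only nitrogen source. Replacing half with ammonium leaves NR close to its uninduced level.
3. Keep the flasks at 150 μmol photons per square metre per second, since induction in darkness gives less signal.
4. Collect cells three and six hours after the addition, straight from the nitrate medium. The band disappears within six hours once nitrate is withdrawn.
5. Blot equal protein from both harvests beside purified plant NR, keeping cytochrome f in the second channel. Look for the algal band near 110 kDa.
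6. Make the dilution series from the harvest with the stronger band.

This treatment gives a reproducible band in SSB01, so she needs no preliminary strain check. It has not been compared directly with simply giving unstarved cells fresh nitrate, so she should keep the four days in her schedule. If purified NR or cytochrome f fails to appear, she has an assay problem and should examine the extraction, transfer, antibodies and scanner settings.

The minimum load she finds will apply to induced cells, whose nutritional state differs from that of her stocks. Any later measurement of everyday NR content will need cells harvested as they are. For setting up the scanner, she should start starvation four days before harvest and dilute the induced extract.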